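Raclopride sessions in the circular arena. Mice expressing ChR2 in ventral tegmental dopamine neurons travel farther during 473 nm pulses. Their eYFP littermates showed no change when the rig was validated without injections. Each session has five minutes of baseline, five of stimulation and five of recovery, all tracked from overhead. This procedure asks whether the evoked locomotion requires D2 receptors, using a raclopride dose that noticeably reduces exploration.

1. Give both ChR2 and eYFP mice raclopride and vehicle, counterbalanced with a washout. Drugging the eYFP mice matters most: raclopride can make opsin-free animals move during light delivery, which mimics a surviving effect. The validation could not detect this.
2. Match light power and previous exposure so that the groups are comparable. Shield the connectors too, although this precaution is untested.
3. Calculate Δ = stimulation minus baseline distance per minute. Avoid percentages, which suppressed baselines inflate.
4. Compare eYFP Δ between treatments first, because pooling can hide the artefact. Its size needs measuring here, as the evidence covers only one drug, dose and setup.
5. For each treatment, calculate S = mean Δ(ChR2) − mean Δ(eYFP), with a confidence interval, to remove the nonspecific response.
6. Test attenuation with S(raclopride) − S(vehicle), the group × drug × phase interaction. Size groups for this contrast from pilot variability, since it answers the question.
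7. Report survival only when S(raclopride) is reliably positive. A rise in both groups with a wide interval establishes neither dependence nor independence.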